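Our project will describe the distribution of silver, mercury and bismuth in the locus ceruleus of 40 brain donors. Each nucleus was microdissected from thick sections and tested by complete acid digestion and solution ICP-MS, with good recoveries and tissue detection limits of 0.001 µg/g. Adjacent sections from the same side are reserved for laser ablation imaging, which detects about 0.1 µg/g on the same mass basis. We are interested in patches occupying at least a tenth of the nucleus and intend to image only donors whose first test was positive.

Selection will go ahead as proposed. A sensitive preliminary test can mislead when it responds to fewer chemical forms than the imaging technique does. This is the concern with autometallography, which develops only reactive inorganic deposits and can leave metal-bearing tissue unstained. Had that been our first test, we would have needed to image the negative donors too.

Our first test used complete digestion, so it measures each element regardless of form, just as ablation does. The detection limits can therefore be compared directly after allowing for dilution. A patch at 0.1 µg/g occupying a tenth of the nucleus contributes about 0.1 × 0.1 = 0.01 µg/g to the dissected sample. That is ten times the digestion limit, so a patch of interest that continues through the neighboring sections should be caught.

The analysis will follow these steps.

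1. We will select every donor in whom at least one of the three elements exceeded the digestion limit after blank correction.
2. We will locate the nucleus on a neighboring routinely stained section and confirm its side against the dissection record.
3. We will ablate 7 µm sections with a 50 µm spot, collecting silver-107, mercury-201 and bismuth-209, with phosphorus to show cellularity.
4. A reader unaware of the digest concentrations will score the images against blanks and surrounding tissue. Accepted signal must follow the anatomy and must not be confined to cut edges. Questionable silver will be checked against silver-109 and processing blanks.
5. We will report the proportion of all 40 donors with each element in the digest, with binomial intervals, and describe spatial patterns for those imaged.

Donors with negative digests will be listed as having metal undetected and as not imaged. A positive digest with a blank image will be considered compatible with metal spread too thinly to map.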